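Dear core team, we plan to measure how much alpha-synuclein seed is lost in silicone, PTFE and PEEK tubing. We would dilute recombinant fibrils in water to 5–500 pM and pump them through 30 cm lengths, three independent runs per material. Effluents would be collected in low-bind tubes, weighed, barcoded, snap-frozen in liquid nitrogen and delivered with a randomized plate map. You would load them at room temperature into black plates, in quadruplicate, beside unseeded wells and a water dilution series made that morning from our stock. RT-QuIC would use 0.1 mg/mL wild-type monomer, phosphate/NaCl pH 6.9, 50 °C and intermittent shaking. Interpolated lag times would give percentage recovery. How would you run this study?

Two fibrils from the same stock take different routes to our plate. One is diluted in water, pumped through tubing, held during weighing, frozen and thawed. The other is diluted that morning and loaded. We plan to attribute every difference in their seeding to the tubing.

Freezing is the troubling step. Even in liquid nitrogen, growing ice crowds fibrils into narrow liquid channels and against interfaces. At 5–500 pM in plain water, there is almost no other protein to protect them. They may clump, disassemble or stick to the tube, lengthening lag times, or fragment into more growing ends, shortening them. Fresh standards undergo none of this. Since lag varies roughly with the logarithm of seed dose, a modest shift could become a large recovery error. Freezing all effluents alike might preserve the ranking of materials, but would not rescue the percentages.

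The assay conditions worry me less. Running at 50 °C could encourage spontaneous nucleation, but unseeded wells reveal that, and the standards show whether 5 pM is distinguishable. Room-temperature loading is shared, and randomization spreads out the waiting time. Weighing accounts for liquid left behind. Pumping could itself fragment fibrils, so our result describes recovered seeding activity, which is still a useful measure of what the line delivers.

I am confident that the unmatched handling risks biasing recovery, although its size and direction are uncertain. I would run the study with one change: for each run, we prepare a no-tubing dilution series from the same input, hold it for the same time and at the same volume in the same low-bind tubes, then freeze, deliver and thaw it with the effluents. We calculate recovery against that series, leaving the morning's fresh standards to show assay performance and the effect of handling alone.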